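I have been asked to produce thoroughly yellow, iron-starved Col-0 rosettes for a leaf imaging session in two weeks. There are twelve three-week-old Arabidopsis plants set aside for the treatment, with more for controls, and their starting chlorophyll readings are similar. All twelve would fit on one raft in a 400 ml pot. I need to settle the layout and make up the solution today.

Give each plant its own 400 ml pot, with only iron left out of the Hoagland solution. I need manganese and zinc at full strength because they enter through the uptake system that iron starvation switches on, and their build-up seems to deepen yellowing. One raft might use up stray iron faster, but each plant would get a twelfth of those metals (concentration × volume ÷ plant number) and should stay greener. I will space the controls identically and measure young-leaf chlorophyll, since the effect's size here is unknown.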